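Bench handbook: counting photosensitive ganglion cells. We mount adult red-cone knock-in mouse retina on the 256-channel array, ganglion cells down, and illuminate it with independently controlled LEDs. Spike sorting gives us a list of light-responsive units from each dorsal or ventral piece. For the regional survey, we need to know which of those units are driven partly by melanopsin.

These spike trains arise from rod and cone signals combined, in a few cells, with melanopsin current. Weak currents probably only modulate synaptically driven firing, so synaptic blockade with 10 s steps reveals roughly a third of candidates, probably mostly M1.

1. **Prepare cone-matched melanopsin-high and melanopsin-low spectra.** Both must transiently saturate rods, or rod differences could mimic melanopsin.
2. **Present them before drugs,** because weak cells probably need synaptic drive. After 90 minutes of dark adaptation, interleave ten 10 s steps of each, with 80 s dark gaps.
3. **Require greater late or post-step firing for the high spectrum** (t-test, p < 0.0025). Reject equivalent onset increases, which implicate rods or cones.
4. **Add 80 µM DNQX and 130 µM DL-AP4.** Once flash responses vanish, test ten bright 10 s, 460 nm steps against baseline at the same threshold. This catches sensitive cells that the spectra miss.
5. **Count either pass as putative melanopsin input,** because the groups barely overlap.

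Results vary between laboratories, so check our false-positive rate in melanopsin knockouts.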